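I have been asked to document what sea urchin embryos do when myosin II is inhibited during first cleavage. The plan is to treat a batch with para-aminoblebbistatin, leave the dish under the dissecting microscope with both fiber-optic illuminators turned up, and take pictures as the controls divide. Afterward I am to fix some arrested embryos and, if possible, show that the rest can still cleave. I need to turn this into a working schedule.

The dish cannot sit under those lamps. Although the drug is described as photostable, 5–7 minutes of intense white fiber-optic light can lift the block without washout. Arrested embryos already have myosin and actin at the equator, which is probably why they furrow so promptly. I would be photographing recovery and calling it weak inhibition.

My schedule will be as follows.

1. I will add stock to rapidly vortexing calcium-free seawater to reach 100 µM, since 50 µM permits substantial furrowing.
2. I will start treatment about 60 minutes before first cleavage for purple urchins at 10–15°C, adjusting for a faster species.
3. The culture goes under foil, away from the microscope. This matters most. A separate dish of solvent-treated siblings will tell me the timing.
4. For each check, I will withdraw 200–300 µL, look briefly with dim transmitted light, and discard it. Elongation or slight constriction 20–30 minutes after controls divide is normal, as is the later appearance of two nuclei.
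5. I will fix arrested embryos from the covered culture under dim light. Nuclear cycles continue, so I cannot wait indefinitely.
6. For recovery, once controls have divided, I will photograph a small sample in dim light, give it 5–7 minutes under four guides at full brightness, and photograph it again. The drug stays in.
7. I will score furrowing and completed division separately, alongside treated siblings kept dark at the same temperature.

The evidence for release is qualitative and limited to *Strongylocentrotus purpuratus*. Light appears to inactivate the drug, but heating may contribute. I will monitor the sample temperature and try several exposures to find a safe viewing time and a reliable release time for our lamps.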